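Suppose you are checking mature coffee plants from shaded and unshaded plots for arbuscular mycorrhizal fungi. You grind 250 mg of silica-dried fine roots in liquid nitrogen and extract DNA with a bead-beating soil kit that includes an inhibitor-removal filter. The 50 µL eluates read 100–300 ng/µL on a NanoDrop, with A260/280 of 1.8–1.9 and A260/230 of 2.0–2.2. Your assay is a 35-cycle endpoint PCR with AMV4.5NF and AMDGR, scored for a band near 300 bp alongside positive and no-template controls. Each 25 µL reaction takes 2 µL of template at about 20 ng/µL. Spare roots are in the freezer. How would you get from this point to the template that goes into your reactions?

The eluates read 100–300 ng/µL and the reactions call for about 20, so the obvious step is a fivefold to fifteenfold dilution. What matters is whether those readings are trustworthy enough to dilute from.

The NanoDrop measures ultraviolet absorbance, to which RNA, free nucleotides and root phenolics contribute along with DNA. Coffee roots can be rich in phenolics, but substantial carryover would usually depress A260/230, and 2.0–2.2 after an inhibitor-removal filter is reassuring. The implied yield of 5–15 µg is also plausible for 250 mg of dry tissue. I see no reason for another cleanup, which would lose material.

RNA could inflate the readings without spoiling either ratio much. However, even a threefold overestimate would leave about 13 ng of DNA per reaction. With a multicopy ribosomal target and 35 cycles, that should be ample for a colonised root, so RNase treatment or fluorometry is unlikely to change the scores. Most of the DNA will be coffee anyway, and measuring it more accurately would not tell me the fungal share. Shearing from bead beating hardly threatens a 300 bp product.

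An inhibitor that absorbs little could still hide a true positive, and the clean positive control would not reveal it. Dilution reduces that risk considerably. In the other direction, these primers can amplify some other fungi, so a band is presumptive evidence of mycorrhizal fungi, but no change in template preparation would fix that.

I would dilute an aliquot of each eluate to a nominal 20 ng/µL in nuclease-free water and use 2 µL per reaction. For 50 µL of working stock, that means 10 µL of eluate plus 40 µL of water at 100 ng/µL, or 3.3 plus 46.7 at 300. My one precaution would be to rerun any negative sample with a small spike of positive-control DNA before scoring it as absent. I am fairly confident that simple dilution will be enough and the spare roots can stay frozen.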